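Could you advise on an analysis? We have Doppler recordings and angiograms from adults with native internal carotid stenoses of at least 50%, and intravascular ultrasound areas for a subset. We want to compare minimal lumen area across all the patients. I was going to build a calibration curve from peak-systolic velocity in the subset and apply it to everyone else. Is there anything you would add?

Add total lesion length. From about 7 mm upward, longer stenoses tend to show higher velocities at the same area, so your curve would make them look too tight.

Measure the whole narrowing in its longest diastolic angiographic view. In your subset, fit velocity = a × length/area + b, then estimate area = a × length/(velocity − b). These estimates are rough and usable only when velocity is comfortably above b.

Findings vary among labs, so verify on held-out patients that this outperforms your original curve and that errors stop tracking length.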